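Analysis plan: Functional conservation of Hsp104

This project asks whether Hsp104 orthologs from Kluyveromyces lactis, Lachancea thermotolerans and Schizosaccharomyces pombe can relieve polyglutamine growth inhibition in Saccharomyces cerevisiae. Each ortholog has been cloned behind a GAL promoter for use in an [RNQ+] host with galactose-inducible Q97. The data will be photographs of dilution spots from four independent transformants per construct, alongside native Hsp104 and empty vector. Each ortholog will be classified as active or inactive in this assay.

The primary endpoint will be reproducible, uniform growth exceeding vector after overnight preinduction. Direct plating alone could misclassify orthologs, because Q97 aggregates so quickly that even co-induced native Hsp104 may leave only isolated colonies.

Fresh transformants from one stock will be grown in selective lactate at 30°C, then split between lactate and selective 2% galactose overnight. Both arms will be equalized and spotted in tenfold dilutions on selective galactose and glucose. Unequal glucose growth after preinduction will not trigger exclusion, since it partly measures survival.

The secondary endpoint will be colony counts in the lactate arm. A consistent surplus over vector will be treated as supporting activity.

Because the approach is unproven for these orthologs, a pilot will fix an induction time at which native Hsp104 rescues evenly and vector remains inhibited. Cultures will not be passaged further.

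Positive calls will require retransformation and retained Q97 expression. Rnq1 fractionation will assess gradual seed loss, the probable basis of delayed rescue. Rescue will not be taken to show protection of prion-bearing cells.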